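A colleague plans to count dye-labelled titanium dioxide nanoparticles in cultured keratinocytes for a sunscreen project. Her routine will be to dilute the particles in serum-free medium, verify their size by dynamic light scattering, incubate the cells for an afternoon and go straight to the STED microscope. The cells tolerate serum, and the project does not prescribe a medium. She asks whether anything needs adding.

A STED count arises when software divides a fluorescence image into spots, using the dips in brightness between them. Micrometre-sized clumps erase those dips and saturate the detector, while dimming the laser loses single particles. Silica does this on A549 cells in serum-free medium, even when light scattering indicates a good dispersion. Her titanium dioxide might or might not do likewise, and measuring the suspension will not tell her.

She should expose keratinocytes to a fresh, modest dose with and without 10% fetal bovine serum, which makes the silica countable. Both dishes need her intended dose and duration, followed by confocal imaging at the same low power. Should clumps survive in serum, dilution is worth an attempt. A different coating, cell type, duration or microscope calls for another look.

Her results should read as objects per cell in the named medium, since spots can hold several particles and serum counts do not represent serum-free uptake. I recommend that she plan on serum and book STED after seeing separate, unsaturated spots on her cells.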